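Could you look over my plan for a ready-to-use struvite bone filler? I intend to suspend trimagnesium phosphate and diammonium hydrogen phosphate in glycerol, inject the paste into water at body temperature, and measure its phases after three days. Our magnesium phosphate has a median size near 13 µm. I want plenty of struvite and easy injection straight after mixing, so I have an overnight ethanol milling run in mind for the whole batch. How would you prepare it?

Keep three quarters of that powder coarse, and mill only the rest. Taking everything to about 3.5 µm loses roughly nine tenths of the three-day struvite, triples the less hydrated phase dittmarite, and leaves no less unreacted powder. It also more than doubles injection force. My bet is that dittmarite comes from a shortage of water during setting.

A quarter of fines costs some struvite but cuts fresh injection force to about a third of the coarse paste's. That advantage disappears within about a month. Since you will inject straight away, use the blend.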